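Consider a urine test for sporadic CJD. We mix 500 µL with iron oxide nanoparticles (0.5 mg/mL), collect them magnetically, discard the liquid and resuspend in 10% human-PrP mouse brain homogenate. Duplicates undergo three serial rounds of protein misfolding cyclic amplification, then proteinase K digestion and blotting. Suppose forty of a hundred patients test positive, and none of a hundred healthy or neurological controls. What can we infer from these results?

With such a sensitive amplification, I would first consider whether carryover or spontaneous conversion of the substrate produced the bands. Either would have to affect forty patient samples while sparing all hundred controls. Provided the groups were processed together, that is very unlikely. The same comparison argues against incomplete proteinase K digestion or an artifact of the nanoparticles, and the neurological controls argue against a general effect of brain disease.

The sixty negatives are harder to interpret. Urinary seeds are probably scarce, and amplification depends on how well the patient's subtype matches the substrate, particularly at codon 129. This could account for many misses, so you cannot conclude that only 40% of patients shed prions. It does not undermine the positives.

You can reasonably infer that urine from a substantial fraction of sporadic CJD patients contains prion seeding activity. Sensitivity is 40% (95% interval roughly 30–50%), and observed specificity is 100% (lower bound roughly 96%). A positive would strongly support the diagnosis in a clinically suspected case, whereas a negative cannot exclude it. These results do not establish presymptomatic detection, suitability for population screening or transmission through urine.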